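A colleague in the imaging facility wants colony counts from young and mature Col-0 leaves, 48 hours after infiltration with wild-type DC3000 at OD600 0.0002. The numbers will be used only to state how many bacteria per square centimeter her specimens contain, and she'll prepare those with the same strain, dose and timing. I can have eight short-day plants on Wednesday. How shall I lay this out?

Young and mature leaves with DC3000 ring a bell. Wild type can reach similar numbers at both ages while a coronatine-deficient mutant grows more in the young ones. Labs disagree on that result, so if I were judging resistance, I'd run both strains and check it in our own plants before calling the ages alike.

But she only needs the wild-type load at one dose and one time. Counting wild type measures exactly that, and a mutant would double my plating while describing bacteria that won't be in her specimens.

So I'll pick a young and a mature leaf on each plant, matching the stages she images, and infiltrate at her dose in 10 mM MgCl₂. A few spare leaves will give me day-zero counts to confirm delivery. At 48 hours I'll punch discs of known area, grind them and plate serial dilutions. If both ages carry similar loads, I'll say just that and make no claim about susceptibility. I'm going ahead with wild type alone and sending her the mean log₁₀ CFU/cm² and confidence interval for each age.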